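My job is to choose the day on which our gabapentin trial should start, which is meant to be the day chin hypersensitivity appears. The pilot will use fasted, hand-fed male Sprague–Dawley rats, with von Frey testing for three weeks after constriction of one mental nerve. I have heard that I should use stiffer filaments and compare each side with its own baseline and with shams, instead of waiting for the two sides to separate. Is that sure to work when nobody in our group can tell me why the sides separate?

Yes, it shows which side moved, whatever the cause. In these rats the injured side's threshold stays stable while the uninjured side's roughly doubles by three weeks, so the sides separate without any fall. Thresholds also start near or above 15 g, so I need filaments reaching 40 g. The comparison will not stop the rise, or prove that a stable side feels normally. I will take three preoperative baselines per side and include shams. I expect no fall on the injured side, and in that case I will report that the pilot supplies no onset day for the trial.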